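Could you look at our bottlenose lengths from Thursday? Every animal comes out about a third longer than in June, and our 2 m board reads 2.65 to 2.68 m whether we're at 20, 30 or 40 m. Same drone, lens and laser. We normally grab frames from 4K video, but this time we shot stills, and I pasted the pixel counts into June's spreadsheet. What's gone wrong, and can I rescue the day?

Almost certainly June's spreadsheet is applying the video's pixel size to your larger stills. A constant error across heights points to scaling rather than a laser offset, and the day is recoverable.

1. Compare image widths. Stills 5,472 pixels wide against 4,096 for video, for example, would inflate lengths by 1.336.
2. Enter the stills' width and corresponding sensor width, since video may crop the sensor. Length is pixel count times range times sensor width, divided by both focal length and image width in pixels.
3. Confirm that the board now reads 2 m at all three heights, and check June's board too.

If the specifications don't reconcile, multiply Thursday's lengths by 0.75, your board's own calibration. There's no need to remeasure, but keep separate calibrations for each recording mode.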